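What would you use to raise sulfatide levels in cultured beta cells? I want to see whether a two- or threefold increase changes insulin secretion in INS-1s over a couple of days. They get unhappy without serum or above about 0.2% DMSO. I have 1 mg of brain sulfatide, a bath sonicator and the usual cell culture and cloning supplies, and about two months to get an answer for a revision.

I'd add your brain sulfatide as a BSA complex. One milligram is about 1.1 µmol, enough for roughly 35 mL at 30 µM, so use small wells.

Dissolve it in 2:1 chloroform/methanol, aliquot into glass and dry thoroughly. Add medium containing 2% fatty-acid-free BSA to give 300 µM lipid, then warm to 37 °C and bath sonicate until dispersed. Dilute into complete medium at 3, 10 and 30 µM for 48 hours, matching BSA throughout. This keeps the serum and needs no DMSO.

If loading is poor, try halving the serum, or use cationic FuGENE HD, which can carry anionic sulfatide in like DNA. Per 35 mm dish, mix 5 nmol in 1.5 µL methanol with 1.5 µL reagent, add for six hours, then wash. Those amounts are for NBD-sulfatide and may need adjusting for brain sulfatide in INS-1s, so check that it dissolves and loads, and include a reagent-only secretion control.

Spend the first two weeks checking viability and measuring sulfatide in BSA-washed cells, ideally by LC-MS, to find the dose giving two- to threefold. Then measure secretion at 2.8 and 16.7 mM glucose and with 30 mM KCl, alongside insulin content, in at least three independent experiments. Leave sulfatide out of the secretion buffer, since it can act acutely on potassium channels. Galactosylceramide makes a good specificity control.

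Brain sulfatide is rich in C24 species, whereas much of the beta cell work concerns C16:0, so order that now if the reviewer's point depends on it. Transient Gal3st1 overexpression is the fallback if they want endogenous synthesis, but it may need Ugt8 too, and the increase is harder to control.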